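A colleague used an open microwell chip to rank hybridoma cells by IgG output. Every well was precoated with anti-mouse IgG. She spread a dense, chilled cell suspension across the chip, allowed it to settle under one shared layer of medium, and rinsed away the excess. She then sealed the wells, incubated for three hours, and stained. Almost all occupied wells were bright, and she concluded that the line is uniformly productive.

The conclusion is premature. Before sealing, all wells shared liquid with secreting cells, which shed some IgG even when cold. Non-producers' wells could therefore have been labeled irreversibly, and the long incubation may have saturated the rest.

She should premix the cells with unlabeled anti-mouse IgG at about 25 µg/mL, load them cold, and gently rinse out this scavenger before sealing and warming. About 30 minutes of collection should better preserve the ranking. Both numbers are starting points on a chip, so she should check that empty wells darken while strong producers remain bright.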